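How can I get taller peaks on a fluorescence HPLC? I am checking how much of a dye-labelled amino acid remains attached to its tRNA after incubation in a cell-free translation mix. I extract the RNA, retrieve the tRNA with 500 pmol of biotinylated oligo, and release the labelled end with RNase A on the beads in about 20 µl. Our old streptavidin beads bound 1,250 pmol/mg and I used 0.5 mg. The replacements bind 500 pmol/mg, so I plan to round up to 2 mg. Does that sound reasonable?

I wouldn't put that much solid into 20 µl. Whatever the detector, it sees only what leaves the pellet. Going to twice a sufficient bead mass can wipe out over half the signal, possibly by hampering the nuclease, and you would be quadrupling yours.

Size the pellet as 1.25 × oligo amount ÷ rated oligo capacity. Your current probe would call for 1.25 mg, so 2 mg is already excessive. Better still, try 200 pmol of probe, which lets you stay at 0.5 mg. Don't keep 500 pmol with that small pellet, because free probe would compete with the hybrids for too few sites. For taller peaks, put more extracted RNA into the hybridization.

This advice has a slim basis, and your beads and dye may behave differently. Using one RNA batch and 200 pmol of probe, run three tubes each at 0.25, 0.5 and 1 mg. Correct the areas for an internal standard and total supernatant volume, then use the smallest mass with essentially full signal at every time point. If you elute before digesting, the concern may not apply.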